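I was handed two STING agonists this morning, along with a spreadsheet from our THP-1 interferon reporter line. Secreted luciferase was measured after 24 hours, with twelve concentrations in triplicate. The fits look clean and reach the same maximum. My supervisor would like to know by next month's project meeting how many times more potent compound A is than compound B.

I could divide the midpoints now, but that would only describe hour 24. Luciferase builds up, and a slow agonist can go on gaining apparent potency after a quick one has settled. Clean fits cannot expose that. The gap could move by tens of times, although evidence for that size is narrow, so I need to measure our pair.

I'll run matched titrations at 8 and 24 hours in independent experiments, leaving room for a hundredfold shift and confirming both early plateaus. At each time I'll take R = EC50_B/EC50_A. Each compound also gets S = EC50(8 h)/EC50(24 h), and I'll test whether log(S_A/S_B) differs from zero. If so, I'll add times to see whether R flattens.

I also need phospho-STING blots over the first several hours, normalized to a loading control. Dosing each at its 24-hour EC80 will match their effect. Any lag will leave the cause open, since a very dilute compound might just accumulate slowly.

Similar shifts would let me present one ratio for that window. Otherwise, my slide gets every ratio with its hour.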